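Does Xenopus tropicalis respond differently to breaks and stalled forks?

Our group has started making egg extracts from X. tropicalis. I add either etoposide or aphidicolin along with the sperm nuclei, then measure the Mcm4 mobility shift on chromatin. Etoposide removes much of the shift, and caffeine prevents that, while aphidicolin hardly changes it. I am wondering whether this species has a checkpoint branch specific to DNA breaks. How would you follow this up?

Best answer: First see whether the difference survives adding the drugs after nuclei have assembled. In the usual Xenopus system, that means about 30 minutes after sperm. Find the equivalent point in your extract by microscopy, and dose promptly because replication comes next.

Etoposide supplied from the start pins topoisomerase II to decondensing chromatin. The nuclei remain small and recruit less Cdc7, a defect unrelated to checkpoint signalling. Both your drugs can bring the phosphatase PP1 to chromatin through the checkpoint, but a full supply of Cdc7 keeps Mcm4 phosphorylated anyway. Early etoposide probably stands out because it also reduces that supply. Caffeine would then rescue the shift by curbing dephosphorylation, even though Cdc7 stays low.

Results are mixed across labs, and I would not assume this transfers to tropicalis. Compare early and late addition, each with and without 5 mM caffeine, at matched harvest times. Measure nuclear size, bound topoisomerase II, Cdc7 and Mcm4, and verify checkpoint activation independently. If Cdc7 is naturally limiting in your extracts, the checkpoint alone might reduce the shift.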